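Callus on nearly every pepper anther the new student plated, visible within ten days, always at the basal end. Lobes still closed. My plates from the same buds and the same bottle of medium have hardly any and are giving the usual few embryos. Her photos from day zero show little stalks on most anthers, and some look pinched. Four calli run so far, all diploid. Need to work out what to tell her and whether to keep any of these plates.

This is almost certainly somatic callus from filament stubs, helped along by forceps damage. Ten days is too early for visible microspore growth, which would emerge from inside the lobes, and your plates clear the buds and medium. Diploidy fits too, although alone it wouldn't exclude spontaneous doubling.

Tell her that her sterile technique isn't the issue and that this is an easy dissection fix. She needs to remove the filament completely under the stereomicroscope, without cutting into the anther, and lift each anther on a needle or closed forceps instead of gripping it. Bruised ones go in the bin. Show her on a few buds, then split the anthers from ten more between you and compare at two weeks. If hers still callus, watch for hot instruments or anthers pushed into the agar.

I'd discard the heavily callused and pinched anthers and regenerate nothing from the callus, since it would just give you the donor back. If the material is valuable, trim the bases of plump, undamaged anthers, move them to fresh medium and give them six to eight weeks. Keep only embryos that emerge from within the lobes, and check any diploid plants with a few markers that are heterozygous in the donor. Save one bad plate alongside her photos, as it makes a good teaching example.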